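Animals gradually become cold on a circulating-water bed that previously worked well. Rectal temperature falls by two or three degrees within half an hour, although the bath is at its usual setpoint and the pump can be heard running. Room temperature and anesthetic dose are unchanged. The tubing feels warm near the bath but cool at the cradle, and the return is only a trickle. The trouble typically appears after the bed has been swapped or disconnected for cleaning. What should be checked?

Check for an air lock or a connector that hasn't fully opened. Warm tubing at the bath, cool tubing at the cradle and a trickling return mean that too little water is circulating, and both faults commonly follow disconnection.

With no animal on the bed, start with the couplings, as they take seconds. Self-sealing connectors can look joined while their valves remain almost shut, so push each one home until it clicks, and look for a displaced O-ring or stuck valve. Confirm that any clamps are open and that supply and return are the right way around. Follow the tubing for kinks with the cradle in its scanning position, since it may only get pinched inside the bore.

Next, top up the bath, which loses water at each disconnection, and bleed the circuit. Run the pump with the bed lower than the reservoir and its outlet uppermost, tilting and tapping until the bubbles stop and the return runs steadily. If the pump gurgles, prime it according to its manual.

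If flow remains poor, bypass the bed by joining supply to return. Strong flow puts the fault in the bed or its fittings, so backflush it to clear scale or biofilm loosened by cleaning. Weak flow points to the lines or pump, and a short loop directly at the pump will separate those. Clean the strainer and inspect the impeller if that loop is weak too.

Avoid raising the setpoint to compensate, because the bed could overheat an animal when flow returns. Before the next session, run it for 20 minutes and confirm a steady surface temperature of about 37 to 39 °C. Until it passes, use a spare pad or regulated warm air, and flag data from the cold animals.

Once it works, time the return into a measuring cylinder and write that rate on the bath. Checking it after every swap, or fitting a nonmagnetic flow indicator, will catch recurrences early.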